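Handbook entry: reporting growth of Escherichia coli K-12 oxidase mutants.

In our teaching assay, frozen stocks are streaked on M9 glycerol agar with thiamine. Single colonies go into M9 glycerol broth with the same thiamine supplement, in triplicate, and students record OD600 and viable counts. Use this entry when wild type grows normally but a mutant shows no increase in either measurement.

1. Check the source plate, because a jump from rich agar to defined liquid can make a capable respiratory mutant seem unable to grow. These colonies already grew on the solid form of their broth, so that explanation does not apply.
2. Proceed without another passage, since it would only repeat the same conditions.
3. Confirm that inocula were comparable and replicates agree, to exclude handling errors.
4. Report a growth defect in this broth under the conditions used, because wild type grew after an identical history.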